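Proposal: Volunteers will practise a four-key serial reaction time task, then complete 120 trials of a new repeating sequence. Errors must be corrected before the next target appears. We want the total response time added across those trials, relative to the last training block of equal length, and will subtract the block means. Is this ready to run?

Review: A single mean will cover a period of changing behaviour, and such averages flatten brief peaks. People begin adapting to a new sequence within two or three cycles, so a whole-block score probably understates their initial disruption.

That would matter if you wanted the peak. You want the accumulated time, however, and any speeding through adaptation properly belongs in that total. The mean preserves the sum however the delay is distributed, and your baseline precedes the switch.

Run it as planned. For each volunteer, subtract the training mean from the transfer mean, including correction time, and multiply by 120 to obtain the added time.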